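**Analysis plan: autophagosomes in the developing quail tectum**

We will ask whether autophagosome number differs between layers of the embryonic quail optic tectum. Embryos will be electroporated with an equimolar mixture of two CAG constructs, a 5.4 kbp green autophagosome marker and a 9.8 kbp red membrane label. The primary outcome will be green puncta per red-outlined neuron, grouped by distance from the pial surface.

**Sampling and constructs.** A neuron must express both constructs to be scored. In electroporated mouse cortex, plasmids of unequal size label partly different neurons despite a shared promoter and equal molarity, with the smaller also labeling deeper cells. Matching sizes largely prevents this. Quail tectum is untested, so we will treat size as a possible confound that could exclude green cells unevenly across layers. Before any electroporation, we will extend the marker's backbone with noncoding DNA to 9.8 kbp, and the layer comparison will use only embryos given that matched, equimolar pair.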